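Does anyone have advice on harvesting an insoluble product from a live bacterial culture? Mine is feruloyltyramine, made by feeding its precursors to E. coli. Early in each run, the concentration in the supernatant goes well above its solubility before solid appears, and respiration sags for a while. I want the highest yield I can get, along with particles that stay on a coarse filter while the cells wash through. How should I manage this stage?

Wait it out. The excess dissolved product will precipitate on its own, and respiration normally returns within a few hours. At the end, filter promptly through a 16–40 µm glass frit, since several days of refrigeration spoils filterability.

Resist adding seed crystals at the start, whether purified or crude. They remove the spike, but respiration still sags, you make no extra product, and the filter is more likely to block. This has not been tested extensively, so if unseeded runs disappoint, compare seeded and unseeded broths for filtration speed and recovery.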